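A starter culture of Acinetobacter baumannii left unshaken goes on to make much more biofilm on glass than a shaken one, even after both are diluted to equal density. Signals passed between cells probably accumulate in the still broth and prepare them to attach.

My other reading was on yeast. Azide slows particles inside the cells far more when added straight to a growing culture than when given in glucose medium after a sugar-free wash. Stronger acidification is probably involved, though the wash's protection is unexplained. In both cases, matching the test leaves the cells' past unmatched.

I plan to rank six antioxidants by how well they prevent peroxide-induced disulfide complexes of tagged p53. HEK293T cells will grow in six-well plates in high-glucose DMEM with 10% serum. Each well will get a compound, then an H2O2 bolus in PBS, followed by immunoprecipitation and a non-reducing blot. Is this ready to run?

I have specified the challenge carefully and simply inherited the culture conditions, whose effects may persist. My growth medium is the equivalent of the starter flask, and peroxide is my azide. For p53, the particular finding, on limited evidence, is that high glucose leaves almost no complexes, probably because it supplies NADPH for undoing disulfides. With nothing to prevent, good and useless compounds would look alike.

The yeast might tempt me to trust a short spell without sugar, but there the comparison breaks down, since exposure in PBS doesn't rescue this signal.

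So I'll culture the cells in low-glucose DMEM, at 5.6 mM, and keep them in it for treatment. I'll first try overnight and several days of adaptation beside high-glucose wells, with untreated controls for each and 200 µM diamide as a reference. The compounds go in once peroxide alone gives clear, reducible bands in low glucose.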